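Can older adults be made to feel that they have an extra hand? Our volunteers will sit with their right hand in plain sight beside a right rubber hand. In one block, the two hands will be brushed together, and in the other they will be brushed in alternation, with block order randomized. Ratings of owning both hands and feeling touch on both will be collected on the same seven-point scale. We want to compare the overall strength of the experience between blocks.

The primary outcome will be the mean of the ownership and touch ratings in each block.

Such a mean can mislead when the control is a rubber hand from the opposite side of the body. Synchronous strokes can then sustain duplicated touch despite weaker ownership, leaving part of the score unresponsive. Here, both blocks use a right rubber hand and differ in timing. Breaking synchrony is expected to reduce both sensations, so each rating contributes to the contrast and averaging suits our question.

We will compute each volunteer's synchronous score minus their alternating score. With n volunteers, the test statistic will be t = mean difference/(SD of differences/√n), evaluated on n − 1 degrees of freedom at a two-sided 5% level. We will plot the differences to check for extreme values and give the mean with its confidence interval. Individual item means will appear in a descriptive table.

Reliably higher scores during synchronous brushing will be read as evidence that it strengthens the extra-hand experience in this age group.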